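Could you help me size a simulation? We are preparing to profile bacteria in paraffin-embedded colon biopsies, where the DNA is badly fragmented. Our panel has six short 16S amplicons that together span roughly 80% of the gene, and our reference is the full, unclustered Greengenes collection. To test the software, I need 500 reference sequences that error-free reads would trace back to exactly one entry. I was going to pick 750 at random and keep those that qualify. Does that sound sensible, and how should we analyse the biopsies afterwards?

Unclustered 16S databases are crowded with near-identical sequences, and a single neighbour that differs only outside your reads makes an entry impossible to single out. Even with your coverage, expect only about 40% to be unique, compared with about a fifth for V4. Your 750 picks would supply around 300, so count the rate before drawing.

1. Fix the reference. A reasonable rule is to expand entries with up to three ambiguous bases, discard those with more, and keep only distinct sequences.
2. Run in silico PCR on the entire database, allowing about two mismatches per primer. Remove the primers and retain only bases your reads will cover.
3. Group entries that agree in all six regions, recording failure to amplify as a state of its own.
4. Calculate p, the fraction of entries that amplify and have no other member in their group. Recalculate as you add each region to see its contribution.
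5. For a 99% chance of success, draw the smallest N with Np − 2.33√(Np(1−p)) ≥ 500. With a provisional p of 0.39, that is about 1,400. The formula does not cover error in p, and this starting value rests on one panel and one database. If you cannot count yet, use a more cautious 0.35 and draw about 1,560.
6. Test each pick against the whole database, and compare your yield with Np.

For the biopsies, sort reads into regions by primer and fit a single abundance vector to all regions by maximum likelihood. Report inseparable sequences together. Use a mock community to check precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q is the normalised frequency of each candidate sequence. Ambiguity should fall greatly as regions are combined, but many organisms will still have several candidates.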